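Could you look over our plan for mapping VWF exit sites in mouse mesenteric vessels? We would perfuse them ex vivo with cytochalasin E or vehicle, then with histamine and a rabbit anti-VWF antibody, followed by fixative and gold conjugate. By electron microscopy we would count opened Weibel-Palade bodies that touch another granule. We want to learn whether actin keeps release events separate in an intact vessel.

Change the order of your perfusions so that fixative comes before antibody. In cultured human umbilical vein cells given PMA, anti-VWF in the medium combines with cytochalasin E to raise granule contacts roughly fivefold. The drug has no such effect alone, and the antibody has only a slight one. This is not established for mouse vessels or histamine, but your design could not distinguish it from a true requirement for actin.

Perfuse drug or vehicle, then stimulate without antibody, keeping the perfusates at the same pH. Fix, wash, and introduce anti-VWF followed by 10 nm gold. Try this on a spare vessel to confirm that your antibody recognises fixed VWF. Score serial sections blind, remembering that emptied granules may escape labelling.

To learn whether the interaction occurs in your vessels, add drug and vehicle groups with antibody during stimulation. Label all four groups after fixation, in at least three independent experiments.

Base your claim about actin on the antibody-free pair, and take any increase there to live imaging to test for actual merging.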